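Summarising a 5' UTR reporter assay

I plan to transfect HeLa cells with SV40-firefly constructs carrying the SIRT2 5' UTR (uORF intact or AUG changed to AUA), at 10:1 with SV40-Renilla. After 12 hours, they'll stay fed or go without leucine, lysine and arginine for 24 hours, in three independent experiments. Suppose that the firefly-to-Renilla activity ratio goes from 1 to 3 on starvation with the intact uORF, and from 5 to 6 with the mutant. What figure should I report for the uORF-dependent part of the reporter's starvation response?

Report a 2.5-fold greater starvation response with the intact uORF. The intact reporter rises 3-fold and the mutant rises 6/5, or 1.2-fold, giving 3/1.2 = 2.5. Calculate this ratio within each of the three experiments, then give the geometric mean with the individual values or a confidence interval calculated on the log scale.

Dividing fold changes allows for the mutant's higher baseline and removes the response that the constructs share. Equivalently, the uORF represses the reporter 5-fold in fed cells and 2-fold in starved cells, a 2.5-fold relief of repression.

Could changes in mRNA abundance alter the figure? Both constructs have the same promoter and Renilla reference, so general effects of starvation on transcription cancel, as does any constant effect of the mutation on transcript level. A starvation-dependent change in stability caused by the uORF, such as relief of nonsense-mediated decay, would still be part of the uORF-dependent response. The figure therefore stands as a 2.5-fold uORF-dependent induction of normalised reporter activity.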